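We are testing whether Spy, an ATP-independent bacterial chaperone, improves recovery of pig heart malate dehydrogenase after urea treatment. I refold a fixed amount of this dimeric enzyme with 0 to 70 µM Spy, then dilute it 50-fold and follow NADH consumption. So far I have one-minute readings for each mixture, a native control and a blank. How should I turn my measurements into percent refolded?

Collect longer traces first. Spy may hold nearly folded subunits and rebind them after dilution, postponing dimer formation. Early rates would then increasingly understate recovery as Spy rises.

Start with 70 µM and record until the absorbance decline stops accelerating, possibly well beyond ten minutes. Make sure NADH and oxaloacetate last. Fit every trace's steepest sustained linear portion, then calculate 100 × (sample slope − blank slope)/(native slope − blank slope) at equal enzyme amounts.

The evidence comes from GAPDH with trigger factor, so check whether your lag lengthens with Spy.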